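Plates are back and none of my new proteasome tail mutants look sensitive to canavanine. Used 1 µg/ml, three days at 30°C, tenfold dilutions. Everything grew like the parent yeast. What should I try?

Try a higher dose, since 1 µg/ml can miss mild proteasome defects, but check the medium and strain first.

1. Use synthetic medium without arginine, which competes with canavanine for uptake.
2. Confirm that the parent is CAN1. Standard W303 carries can1-100 and is resistant, so it needs CAN1 restored or another stress.
3. Spot onto 0, 1, 2, 3 and 5 µg/ml, adding canavanine after the agar cools. Include a known sensitive strain, such as an rpn4 deletion in the same background.
4. Incubate duplicates at 30°C and 37°C, photographing from days two to five.

If the control responds and your mutants don't, single tail changes may be tolerated. Check native gels, or delete RPN4 in the mutants to remove compensatory proteasome synthesis. An HbYX tail missing only its last residue may still help docking, particularly in Rpt2, so delete all three residues before calling it dispensable.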